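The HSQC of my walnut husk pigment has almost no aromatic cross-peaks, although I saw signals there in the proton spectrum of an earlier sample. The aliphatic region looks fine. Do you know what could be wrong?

Most likely the pigment is polymeric or aggregated, so its aromatic signals relax away during the HSQC delays. Run a proton spectrum of this same tube to narrow it down:

1. Broad aromatic humps suggest fast relaxation, possibly worsened by radicals or iron. Dilute in DMSO-d6, warm to 50 °C and use an unedited HSQC with more scans. Try Chelex if metals are likely.
2. Missing aromatics suggest this sample has oxidised, coupled or precipitated, as walnut phenolics readily do. Check for sediment and run a fresh extract promptly. If little pigment dissolves, loosely associated compounds might explain the earlier signals. Suspect peaks that wash out on re-extracting the same pellet, or diffuse faster than the persistent signals in DOSY.
3. Sharp aromatics point to settings or sensitivity. Cover 0 to 170 ppm in carbon, set the coupling to 160 Hz and lower the contours.

If it stays blank, use solid-state carbon NMR, which also sees unprotonated carbons.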